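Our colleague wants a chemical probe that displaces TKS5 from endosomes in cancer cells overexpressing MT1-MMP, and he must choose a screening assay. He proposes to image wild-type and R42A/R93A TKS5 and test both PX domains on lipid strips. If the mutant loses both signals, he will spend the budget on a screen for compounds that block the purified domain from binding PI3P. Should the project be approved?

The mutant will lose both signals, but that cannot justify this screen, because it also loses association with MT1-MMP. The closer model for a compound that blocks only lipid binding is R42A, which is negative on strips yet keeps the association and most endosomal recruitment. R93A produces the displacement he wants, abolishing association and recruitment with strip binding largely intact. He could therefore find good lipid competitors that leave much of TKS5 in place.

Before choosing, he should compare wild type, R42A, R93A and the double on strips, by MT1-MMP co-immunoprecipitation, and by segmented endosomal intensity at similar expression of both proteins. PI3P does contribute, and treating wild-type cells with 6 µM SAR405 for 15 minutes, against vehicle, will show how far depletion lowers recruitment in his line.

A screen using purified domain and MT1-MMP tail would also be premature, since the contact is not known to be direct. Fund the mutant comparison now, and withhold approval for the PI3P-only screen.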